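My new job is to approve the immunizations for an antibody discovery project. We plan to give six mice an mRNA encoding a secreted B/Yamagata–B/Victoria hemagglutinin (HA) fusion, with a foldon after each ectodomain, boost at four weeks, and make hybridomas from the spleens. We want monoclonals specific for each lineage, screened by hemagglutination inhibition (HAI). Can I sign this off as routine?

The schedule looks ordinary. What gives me pause is that two similar proteins are expected to perform alike from different positions in a chain. Only the first has a free N-terminus. If both depend on having one, their similarity is no comfort, because one must go without.

Here that would be Victoria. I know that B/Victoria HA placed behind another B HA raises poor HAI titers in mice, even after a boost. I don't know that the tethered end is the reason, since the folding explanation is only a suggestion, and the evidence covers one strain. Nor does serum titer translate directly into hybridoma yield. Still, we will be screening for the very activity that suffers. I suspect we would recover few Victoria clones and spend weeks blaming the cell fusion.

Swapping the two would just expose Yamagata to the same risk, and flanking foldons don't protect a downstream B HA. Each B HA should lead its own chain, directly after the signal peptide. If the group wants fusions, I'll put an influenza A HA behind each, joined by a foldon and glycine-rich linkers. Since we only need B antibodies, I'll request two separate mRNAs, confirm that both proteins are secreted intact, and check serum HAI against both lineages before anyone takes a spleen.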